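Can an enzyme be trusted to find every version of its substrate? R-loops, in which RNA pairs with DNA and pushes one strand aside, are often counted by how much gel signal RNase H removes. Some survive when the displaced strand adopts a four-stranded fold, probably because that fold is so stable, and these go uncounted. A test that works on the familiar version of a structure may respond feebly to another.

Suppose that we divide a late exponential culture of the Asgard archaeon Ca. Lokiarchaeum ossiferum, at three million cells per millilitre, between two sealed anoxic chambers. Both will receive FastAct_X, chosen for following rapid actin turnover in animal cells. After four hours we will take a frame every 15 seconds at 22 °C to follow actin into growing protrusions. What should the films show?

This probe earned its reputation on one version of a protein and is being asked to report another. Since recognition depends on fine structural details, an abundant variant can give hardly any signal. FastAct_X corresponds to RNase H, and archaeal actin to the R-loops that survive, although the two cases need not share a mechanism. Expect very dim films, which could be misread as showing protrusions with little actin.

The analogy cannot pick a better probe. It is simply a known fact about this organism that FastAct_X and SiR-actin barely stain it, while the original FastAct labels bodies and moving protrusions, probably through a difference in affinity. Dilute SPY650-FastAct, without the X, 1:1,000 into the culture for one chamber and wait at least three hours. Expect those protrusions to grow at roughly half speed, though that estimate is thinly supported. Leave the second chamber unstained, and film it by phase contrast to obtain the native rate.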